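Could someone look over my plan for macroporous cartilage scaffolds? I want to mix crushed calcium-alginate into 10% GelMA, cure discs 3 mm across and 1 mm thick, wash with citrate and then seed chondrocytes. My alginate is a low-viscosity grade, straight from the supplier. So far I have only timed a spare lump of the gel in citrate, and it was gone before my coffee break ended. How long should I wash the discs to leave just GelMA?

Change the alginate before choosing a wash time. Citrate undoes the calcium crosslinks but leaves the polymer at full length. Your lump could disperse freely, whereas embedded chains have to escape through crosslinked GelMA, which probably retains the long ones. A low-viscosity product may still be about 170 kDa and can linger beyond two days. At about 16 kDa, alginate can leave discs like yours within 48 hours.

1. Shorten the chains by stirring 20 mg/mL alginate in water, covered, for three days at 80 °C. This is the step that matters most.
2. Dialyze against water in 3.5 kDa tubing, since a 12–14 kDa membrane may lose your product. Freeze-dry it, which takes 8–10 days for 20 g and less for small batches.
3. Redissolve to 20 mg/mL and gel with 13 mg/mL calcium chloride. Blend for 30 seconds, spin gently for five minutes and pour off the liquid.
4. Add 16 g of wet particles per gram of dry GelMA to your 10% w/v solution containing LAP.
5. Cast at 1 mm, chill for 15 minutes at 5 °C and cure for ten minutes at 365 nm and 10 mW/cm².
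6. Soak for 48 hours at 37 °C in PBS with 55 mM sodium citrate. Rinse well before adding chondrocytes, as this soak is only for cell-free gels.

Success varies between labs, so verify it in your own discs. Prepare some with fluorescein-labeled shortened alginate and some with labeled undegraded alginate, and image their centers before and after washing. Persistent signal calls for a longer soak and, if available, gel permeation chromatography to check chain length. A dark center is qualitative evidence and cannot exclude traces.

Expect the discs to be over ten times softer than solid GelMA, but do not take that as proof, because partly emptied discs are soft too. Whether the pores connect needs its own test.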